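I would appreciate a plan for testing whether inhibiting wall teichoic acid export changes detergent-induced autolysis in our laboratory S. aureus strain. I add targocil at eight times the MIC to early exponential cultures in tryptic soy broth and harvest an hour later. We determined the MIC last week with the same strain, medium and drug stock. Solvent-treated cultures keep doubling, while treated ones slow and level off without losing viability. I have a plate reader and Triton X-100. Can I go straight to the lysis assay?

Yes, you can. Broth potency becomes a poor guide when cells are moved into conditions such as serum, where they stop multiplying and targocil can leave teichoic acid accumulation incompletely blocked. Your cells are growing in the medium used for the MIC, and their growth arrest shows that the drug is active there. The usual treated-versus-solvent comparison is appropriate.

1. Start at least three independent cultures on separate days, and grow each to the same early exponential density.
2. Divide each culture in two. Give one half targocil at your chosen dose and the other an equal volume of solvent, then shake at 37 °C for an hour. Record optical density as you normally do.
3. Harvest both halves together, wash them in cold buffer, and resuspend them to the same optical density. Keep handling times equal, because washing and waiting can affect autolysis.
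4. Dispense each suspension into buffer with 0.05% Triton X-100 and into buffer without detergent. Include cell-free blanks.
5. Read optical density at 600 nm every 10 to 15 minutes for about four hours at a constant temperature, shaking before each reading so that settling does not resemble lysis.
6. Subtract the blanks and calculate the percentage remaining as 100 × (OD at time t)/(starting OD).
7. Summarise each curve with one value chosen in advance, such as the area under it. Average the technical wells, then compare treated and solvent samples as pairs from the same culture.

If you want to separate the response to export inhibition from a general consequence of halted growth, add a culture arrested with an unrelated bacteriostatic drug. Report your result as the effect of an hour of targocil treatment on growing cells in tryptic soy broth. The teichoic acid already in the wall is still present, so avoid describing the treated cells as lacking it.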